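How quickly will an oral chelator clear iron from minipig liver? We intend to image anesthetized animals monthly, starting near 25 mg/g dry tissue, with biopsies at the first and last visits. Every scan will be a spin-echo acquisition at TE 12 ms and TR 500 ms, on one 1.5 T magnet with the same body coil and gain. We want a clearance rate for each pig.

Write liver signal as L = g·f(C), where C is iron concentration and g is scanner scaling. Muscle gives M = g·m, so the familiar ratio is f(C)/m. Division removes g but brings in m, and with g constant there is no scaling variation to remove.

Whether division hurts is an empirical matter. In minipigs at this timing and up to 34 mg/g, it does, trimming R² by a few hundredths, though this may not extend to every 1.5 T scanner.

So measure L in a clean 10 × 10 mm liver region and fit the biopsies to ln C = a + bL. If clearance is roughly first order, ln C = ln C₀ − kt. Equating the two gives L = (ln C₀ − a)/b − (k/b)t. A pig's slope, s, of signal against time therefore yields k = −bs.

Drift in g would mimic a change in iron, so scan a phantom monthly. Revert to the ratio if both tissues shift together or it predicts wholly withheld pigs at least as well. Otherwise, report k = −bs from liver signal alone.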